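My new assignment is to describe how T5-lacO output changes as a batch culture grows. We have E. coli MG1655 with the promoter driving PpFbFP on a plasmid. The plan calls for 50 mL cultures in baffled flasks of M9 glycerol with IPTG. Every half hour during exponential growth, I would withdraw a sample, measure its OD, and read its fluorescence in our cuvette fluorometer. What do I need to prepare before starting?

The first thing I need is a different reporter. With this promoter, host and medium, PpFbFP gives a fluorescence/OD that keeps dropping during exponential growth, while YFP barely moves. Reading the cells in a cuvette changes none of that, and I would end up describing a fading promoter on the strength of my choice of protein. PpFbFP would also stretch the doubling time by about half relative to YFP in glycerol. EcFbFP cells grow better, but their signal drifts too. I will clone iLOV, which gets rid of the decline.

I also need YFP in the same vector, behind the same promoter, in MG1655. I will grow replicate flasks of both strains and of nonexpressing cells on one shaker, with identical medium, IPTG and generous aeration. For iLOV, I will excite at 450 nm and collect at 495 nm. In each channel, I will subtract the nonexpressing cells' fluorescence/OD, then compare trends from OD 0.4 to 0.8.

If the curves match, that is my promoter time course. If they do not, I will measure mRNA to settle it.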